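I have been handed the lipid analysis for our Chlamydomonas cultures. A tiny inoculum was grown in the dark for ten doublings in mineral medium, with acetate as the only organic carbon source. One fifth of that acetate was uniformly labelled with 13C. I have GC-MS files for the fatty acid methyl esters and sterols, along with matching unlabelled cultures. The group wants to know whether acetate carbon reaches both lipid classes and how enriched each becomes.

My first question is whether a labelled product could look unlabelled. That happens when a little new material mixes into a large pool of old or scavenged lipid, as it can during overnight labelling in serum. The excess 13C then disappears into the scatter of the natural background, and a 14C tracer is needed to see it.

These algae had no lipid to scavenge, and ten doublings leave the inoculum as only about a thousandth of the biomass. Practically all their lipid was built during labelling. Both classes should therefore approach the enrichment of the acetate, roughly 20%, even if one is far more abundant than the other. Natural abundance is only about 1%, so GC-MS will do the job.

I will integrate the isotopologue peaks for each compound, correct for carbon added during derivatisation, and calculate the 13C fraction. Then I will subtract the value for the same compound in the unlabelled cultures and report the excess with its replicate variation. I see no reason to order a radiolabel.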